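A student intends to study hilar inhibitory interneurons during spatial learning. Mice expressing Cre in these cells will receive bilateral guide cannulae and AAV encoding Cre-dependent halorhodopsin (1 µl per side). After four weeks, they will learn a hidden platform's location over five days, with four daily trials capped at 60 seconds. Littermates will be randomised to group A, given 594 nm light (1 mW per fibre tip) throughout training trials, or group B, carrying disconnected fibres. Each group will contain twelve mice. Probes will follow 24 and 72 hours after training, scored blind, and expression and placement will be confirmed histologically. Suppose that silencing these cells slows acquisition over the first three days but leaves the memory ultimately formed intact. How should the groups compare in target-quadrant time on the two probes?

Both groups share the genotype, surgery, virus and implants, so the effects of these should cancel. Light does not cancel, because only group A receives it, and any effect of illumination itself will be added to that of silencing.

Heating is the main candidate. To alter the probes, it would have to injure the dentate gyrus or disrupt learning enough to leave a deficit after twenty trials. At 1 mW of 594 nm light for no more than 60 seconds, a rough estimate is a local rise of one or two tenths of a degree, dissipating between trials. That is within normal fluctuations in brain temperature and far below a damaging exposure. Illuminated, opsin-free mice would help attribute the early slowing to halorhodopsin, but their absence does not change the expected probe result.

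A second difference arises if the probes are run without light, since group A then experiences a change from its training conditions. The glow carries no information about platform position, however, and the room cues remain the same. Strong dependence of recall on the illuminated state would be needed to open a gap, and nothing given suggests it. With slowing confined to the first three days, group A also has eight further trials in which to catch up before the first probe.

The groups should therefore spend similar time in the target quadrant at both 24 and 72 hours, each above the chance level of 25%. Preference may weaken somewhat in both by the second probe, through forgetting and extinction from the first unrewarded search. The effect of silencing should appear as longer paths and escape latencies in group A on days one to three, with no deficit on either probe.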